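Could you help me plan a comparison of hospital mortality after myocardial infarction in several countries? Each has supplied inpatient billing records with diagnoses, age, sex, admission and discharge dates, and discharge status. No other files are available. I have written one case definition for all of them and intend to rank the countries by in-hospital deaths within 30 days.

Exclude same-day stays in every country, unless you can confirm that all record early deaths alike. Some systems bill a death soon after arrival as an inpatient stay, while others bill an outpatient visit that never reaches your files. Roughly a quarter of hospital infarction deaths can fall on the arrival day, so complete recording can cost a country its rank.

Check the billing rules and tabulate deaths by length of stay, looking for unusually few on day zero. Identify same-day stays by matching admission and discharge dates, since billed duration may be rounded up.

With N cases, D deaths, N0 same-day stays and D0 deaths among those stays, calculate both D/N and (D − D0)/(N − N0). N0 must include survivors. Standardize by age and sex, keep transfer rules fixed, and present both rankings. Repeat within ST-elevation infarction, because case mix varies.

Exclusion understates absolute mortality and discards deaths that may reflect early care. Evidence across countries is thin, so check against emergency records if you ever obtain them. Remaining gaps do not establish differences in quality.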